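Within a day, a potent transcription factor can push mouse stem cells towards differentiation. Those cells then multiply poorly, so in a pooled screen they are swamped by unchanged neighbours, and a late harvest overlooks them.

Mineralized gels implanted under mouse skin can also fade from view, losing mineral within weeks without a bone-inducing supplement, possibly as retained growth factors run out. Either way, delay lets other processes erase the signal.

**Exercise**

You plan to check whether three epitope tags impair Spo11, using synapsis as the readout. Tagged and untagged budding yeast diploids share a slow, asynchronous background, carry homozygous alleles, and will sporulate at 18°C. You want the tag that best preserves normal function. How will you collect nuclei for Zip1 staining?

**Solution**

Stockpiling nuclei by deleting NDT80 would introduce just such a delay. The signal at risk is a synapsis defect, which would be repaired rather than outgrown or resorbed. Long arrest gives some severe spo11 hypomorphs synaptonemal complex in most nuclei, probably through additional breaks, but does little for others. A damaging tag might therefore look harmless, or outrank a better one.

Leave NDT80 functional. Sample each strain around 30 hours, and harvest where Red1-positive nuclei and synapsis are most frequent. Identify at least 100 prophase nuclei by Red1, scanning extra slides if necessary. Compare each tag with the untagged strain for both the fraction synapsing and the share of those with full complex.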